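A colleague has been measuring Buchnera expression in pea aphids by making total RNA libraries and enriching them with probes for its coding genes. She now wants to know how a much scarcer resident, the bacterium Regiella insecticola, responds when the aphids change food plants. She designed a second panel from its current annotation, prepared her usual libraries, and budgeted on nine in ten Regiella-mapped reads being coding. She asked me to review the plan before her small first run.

Carrying a protocol from one symbiont to another can go wrong when the new target is a eukaryote, such as a nematode. Capture from total RNA may then leave heavy multimapping rRNA and only 20-30% countable reads among those mapped, so it pays to select poly(A) RNA first. Reports on that effect are mixed, and it needs checking in each system.

Regiella is a bacterium, however, so her total RNA libraries are the right input and 0.9 is a reasonable starting coding fraction. Poly(A) selection would discard most of the messages she wants. The organism's scarcity affects how many reads will map to it, which the ordinary calculation covers: required reads equal desired coding counts / (target-mapped fraction × 0.9), plus an allowance for duplicates.

I told her to go ahead as planned. Her first run should use the least colonized sample, mapped against the aphid and both bacteria with multimappers retained, to confirm the fractions. After full sequencing, she can subsample the reads as usual to see that gene detection has levelled off.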